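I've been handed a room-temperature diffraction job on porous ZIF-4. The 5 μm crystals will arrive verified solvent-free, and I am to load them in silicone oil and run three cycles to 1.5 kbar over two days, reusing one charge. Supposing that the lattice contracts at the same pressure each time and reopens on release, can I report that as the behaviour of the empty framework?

Leftover synthesis solvent is what people usually query, but the powder will have been cleared of that.

There is also a long soak in a single medium, and things present in overwhelming amounts can interfere where they should merely assist. Some buffers, for reasons unknown, suppress the fatty acid dioxygenases whose pH they are there to maintain. With ZIF-4, compressed nitrogen lastingly shifts the transition and converts part of the powder to a dense phase, so its transition and phase fractions need measuring anew.

That requires a medium that gets into the pores, though, and silicone oil molecules are too large. They press from outside, and my maximum is well within the 4 kbar over which ZIF-4 is reported to stay reversible in oil. I'll reuse the charge, combine the three cycles as usual, and attribute the contraction to the empty framework.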